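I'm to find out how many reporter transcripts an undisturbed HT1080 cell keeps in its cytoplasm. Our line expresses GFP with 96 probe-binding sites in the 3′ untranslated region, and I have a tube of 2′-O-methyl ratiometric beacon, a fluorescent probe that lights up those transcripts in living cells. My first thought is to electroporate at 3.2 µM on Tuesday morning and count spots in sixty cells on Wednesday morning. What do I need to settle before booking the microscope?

The dose and the day both need changing. In this HT1080 line, beacon at 1.6–4.8 µM raises reporter mRNA and protein at 24 hours, so Wednesday's cells wouldn't be undisturbed. At 0.4–0.8 µM, expression stays essentially unchanged and detection is just as good. I can't simply dilute and keep Wednesday, though, because 0.8 µM misses about a quarter of the transcripts visible by fixed-cell hybridization at 5 hours and over half by 24. I'll load 0.8 µM and count on Tuesday, between 30 minutes and 5 hours after the pulse.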